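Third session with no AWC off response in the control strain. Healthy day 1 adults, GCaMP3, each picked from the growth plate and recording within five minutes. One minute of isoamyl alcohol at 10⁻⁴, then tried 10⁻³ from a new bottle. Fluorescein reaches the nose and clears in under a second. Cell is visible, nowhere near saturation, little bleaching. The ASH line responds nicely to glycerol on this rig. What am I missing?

My best bet is that your worms are too freshly fed. Straight off the lawn, AWC can show no detectable off response to a one-minute pulse, and stronger odor is unlikely to help. This may not hold in every lab, so check it with step 1. ASH responding to glycerol vouches for the rig but doesn't test this.

I'd try these in order:

1. Give them time off food. Rinse off the bacteria and hold the worms on an unseeded plate, starting with 30 to 60 minutes. Alternate ten of these with ten freshly picked animals, changing nothing else. If the response appears, find the shortest reliable wait and keep it fixed, counting time in the chip.

2. Lengthen the exposure. One minute should work in fasted worms, but the off response grows with exposure time, so try five minutes at 10⁻⁴. Start illumination a minute or two before removal so that any light response settles.

3. Look for odor in the buffer, especially after using 10⁻³. Carryover can keep AWC suppressed even when fluorescein clears perfectly. Replace the buffer, reservoir and tubing, ideally with glass and PTFE.

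If fasting doesn't help, the traces can help you choose: a dip at odor onset means the cell detects the odor, which favors trying longer exposure. A healthy off response should be obvious within a few seconds in single trials.

If all three fail, confirm that the cell is AWC by its winglike cilium and test the line's chemotaxis to isoamyl alcohol. If that is poor, thaw a fresh stock or borrow a proven line.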